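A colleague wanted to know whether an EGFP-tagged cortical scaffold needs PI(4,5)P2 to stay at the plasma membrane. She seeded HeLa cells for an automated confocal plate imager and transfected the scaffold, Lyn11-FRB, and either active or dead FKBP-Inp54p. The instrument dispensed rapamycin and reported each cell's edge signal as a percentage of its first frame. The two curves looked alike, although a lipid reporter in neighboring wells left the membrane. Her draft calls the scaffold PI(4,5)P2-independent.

That conclusion could mistake a scaffold that was already displaced for one that ignores the lipid. Lyn11-FRB can itself lower membrane localization. The dead-enzyme wells contain it too, and the software resets any reduced baseline to 100%. The reporter only shows that depletion worked.

She should plate scaffold alone, scaffold with anchor, the full system and free EGFP, matching expression, total DNA and timing. From mean membrane (M) and cytosolic (C) intensities before rapamycin, she should compare L = 100 × M/(M + C), with first-frame scaling turned off.

If the anchor leaves L unchanged and well above EGFP, her curves stand as a test of retention over minutes. If L drops, she can try less anchor, confirming that the baseline recovers and the reporter still responds.

She should also check the negative result without Lyn11-FRB, expressing constitutively active 5-phosphatase IV for roughly 14 hours alongside inactive-enzyme and scaffold-only controls. Loss specific to active enzyme supports lipid dependence, possibly indirect. Anchor interference is known from just one protein, so her own plate must decide whether it applies.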